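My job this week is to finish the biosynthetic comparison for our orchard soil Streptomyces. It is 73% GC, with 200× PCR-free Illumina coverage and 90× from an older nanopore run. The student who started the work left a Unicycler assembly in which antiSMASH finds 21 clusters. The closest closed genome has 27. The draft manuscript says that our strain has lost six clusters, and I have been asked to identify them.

Before naming six losses, I should ask whether this assembly could have shown me those clusters. Its backbone is the short-read graph. If Illumina barely sampled a region, the nanopore reads may never get to restore it, and 200× on average tells me nothing about that spot. The comparator may just be more complete.

How much could be at stake? At this GC, possibly more than a tenth of the sequence. I won't assume so, because the evidence is sparse and other labs' findings are mixed. Hybrids can come out essentially complete from 30% to 68% GC. Our strain needs its own check.

First, and above all, I'll give Canu just the long reads. Downsampled runs will show whether size and contiguity have reached a plateau, since 30× may be too little here.

Second, I'll correct that assembly with Illumina reads in Pilon. Long-read polishing won't suffice for this chemistry, and leftover indels can both erase and invent cluster predictions. Stretches without unique short-read mappings stay uncorrected, so apparent broken genes there prove nothing.

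Third, I'll align old against new and work out the size excess, (long-read length − hybrid length) / hybrid length, leaving out duplicated ends and foreign contigs. If Illumina depth collapses across the extra regions while nanopore depth holds, library bias is likely.

Fourth, both assemblies go through antiSMASH, as even the polished one may drop a call. I'll match clusters at the nucleotide level so that frameshifts can't conceal them, and note split or contig-end clusters to avoid double counting.

Fifth, I'll map raw long reads onto the closed genome and inspect each candidate. Continuous coverage indicates that we have it. An uncovered cluster, ideally with reads running from one flank into the other, argues that we don't.

Finally, I'll revise the draft. "Absent" requires agreement between Canu and the raw reads. Anything unresolved becomes "not detected in this assembly", followed by the method.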